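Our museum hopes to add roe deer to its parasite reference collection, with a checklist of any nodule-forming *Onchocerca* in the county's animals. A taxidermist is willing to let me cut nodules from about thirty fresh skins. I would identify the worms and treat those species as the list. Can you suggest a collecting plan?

Get the bodies as well. In wild red deer, *O. flexuosa* nodules stay on the carcass while *O. jakutensis* nodules lift off with the skin, going by direct sightings without per-surface totals. Roe deer are untested, so assume skins alone could leave a species off your list. For each animal, search the inner skin over the lower back and thighs, then the carcass fascia from shoulders to sacrum and over the thighs, counting and identifying each lot separately. Ask the taxidermist's suppliers to let you attend skinning, and build the checklist from both lots.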